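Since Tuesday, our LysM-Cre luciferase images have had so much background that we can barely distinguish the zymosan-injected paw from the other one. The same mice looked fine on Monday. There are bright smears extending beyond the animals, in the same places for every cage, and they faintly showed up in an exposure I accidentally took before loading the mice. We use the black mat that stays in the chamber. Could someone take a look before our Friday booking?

The mat is probably contaminated, perhaps with something phosphorescent from a spill or cleaning product. Fixed smears in an empty exposure rule out your mice as the source. Ask the facility manager for ten minutes before Friday to take empty exposures with and without the mat, using your usual settings.

- If the smears disappear, replace the mat with fresh, low-luminescence black paper, checked with a blank exposure.
- If they remain, clean the stage, nose cones and dividers with the approved cleaner and repeat.
- If they survive cleaning, have staff renew the dark background and check for light leaks, then call service if needed.

Send them your accidental blank and ask what changed after Monday's session. Flag measurements since Tuesday, because uneven background won't subtract reliably.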